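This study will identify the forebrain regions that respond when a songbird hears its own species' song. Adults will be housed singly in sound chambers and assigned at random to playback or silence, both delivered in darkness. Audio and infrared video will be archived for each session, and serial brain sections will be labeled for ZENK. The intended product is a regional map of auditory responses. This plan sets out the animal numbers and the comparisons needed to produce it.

ZENK expression reflects what a bird did as well as what it heard. Playback provokes hopping even in darkness, and hopping induces ZENK beside the song nuclei. Comparing all nonsinging birds would therefore inflate the auditory map. Measured stillness will govern both enrollment and inclusion.

1. A filmed pilot will estimate the fraction p that remain awake, silent and still. We will test n/p birds to retain n per group. We provisionally expect to lose half or more of the playback group, a thinly supported figure that the pilot will replace.

2. Scorers blind to treatment will count hops, steps and wing movements in every bird during the session and preceding hour.

3. Because no validated threshold exists, we will derive one from resting controls before viewing sections. Only awake, nonsinging birds below it will enter the primary comparison. This also applies to controls, whose movement noise can activate auditory areas. We will report exclusions, which may favor less responsive birds.

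4. Movers will form a separate group, joined if possible by birds moving without playback.

5. Song nuclei, their auditory borders and adjacent movement areas will be measured separately, since they can lie tens of micrometers apart.

6. We will plot regional expression against movement and, allowing for saturation, try log(expression) = a + b × log(1 + movements) + c × playback. The coefficient c isolates playback only if the groups overlap in movement.

7. Induction in cerebellar lobule VI or the anterior striatum of an included bird will trigger another review of its video.

Regions where still listeners exceed still controls will be classed as hearing-responsive. Induction confined to movers will be classed as movement-associated, without distinguishing motor commands from bodily feedback. We will not mask movement areas, because parts of the posterior lateral nidopallium and adjacent ventral mesopallium also respond to hearing.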